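When does a weak signal just mean that I lost something?

I've been reading about enriching proteoglycans from diseased aorta on a charged column. The retained fraction favours molecules carrying sugar chains. Cleaved ends without chains wash off earlier, so they seem scarcer than they are in the tissue.

Then there is debris from enzyme-killed bacteria, which can stop provoking immune cells once it has been sterile-filtered, possibly because the active clumps are too big for the pores. Both procedures quietly decide what gets measured.

Now for my own job.

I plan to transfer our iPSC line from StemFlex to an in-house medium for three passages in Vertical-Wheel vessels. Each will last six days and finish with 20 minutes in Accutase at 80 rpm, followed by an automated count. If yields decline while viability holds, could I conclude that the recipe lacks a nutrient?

I too would be measuring after a selective step. My column is the stirred digest, and my missing fraction is cells that lyse or get caught in released DNA. I'd underestimate growth and might reformulate needlessly. Unlike column fractions, lysed cells can't be saved for counting.

A changed medium can bring harvest losses of 30–70% despite viability above 80%, so I need recovery figures first. At every passage I'll pellet a well-mixed 3 mL pre-harvest sample, give it 20 unstirred minutes in 1 mL Accutase at 37°C, and compare yields per millilitre of culture. With enzyme time matched, a large vessel deficit would make shear my first suspect.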